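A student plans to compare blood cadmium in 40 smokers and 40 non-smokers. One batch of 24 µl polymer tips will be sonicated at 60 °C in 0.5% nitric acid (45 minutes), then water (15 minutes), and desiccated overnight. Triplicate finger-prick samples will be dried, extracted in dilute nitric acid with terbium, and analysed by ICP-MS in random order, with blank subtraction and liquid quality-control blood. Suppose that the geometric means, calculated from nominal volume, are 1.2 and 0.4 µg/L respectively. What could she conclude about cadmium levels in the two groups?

At 0.4 µg/L, a tip holds only about 10 pg of cadmium, so background matters. The acid wash and blank subtraction address this, triplicates reduce random error, and random run order prevents instrument drift from favouring either group.

One might wonder whether hot acid washing changes how much blood the tips absorb, since she uses the nominal volume. However, both groups use the same batch, treated in the same way. If every tip held 10% less than assumed, both means would be 10% low and their ratio would be unchanged. The same applies to incomplete extraction, so these affect the absolute values without undermining the comparison.

With 40 people per group, a threefold difference is well beyond sampling error. Assuming a geometric standard deviation of about two, the 95% confidence interval would be roughly twofold to fourfold. The direction also fits the inhalation of cadmium in tobacco smoke.

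She could conclude that the smokers have about three times the blood cadmium of the non-smokers, at approximately 1.2 versus 0.4 µg/L.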